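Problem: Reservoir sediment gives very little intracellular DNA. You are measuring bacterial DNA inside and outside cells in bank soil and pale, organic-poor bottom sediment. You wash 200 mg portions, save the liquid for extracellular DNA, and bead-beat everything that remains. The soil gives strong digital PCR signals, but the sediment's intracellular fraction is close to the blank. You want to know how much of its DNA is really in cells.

The likely cause is sediment in the bead tube. Returning solids can improve yields from soil, compost and sludge, yet in sediment it can leave you with less than a hundredth of the cellular DNA. Particles may bind DNA or protect cells, although the mechanism is unsettled.

To exclude them, mix 200 mg with 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. Agitate gently twice for 5 minutes, chilling between rounds. Centrifuge at 500×g for 10 minutes at 4 °C, then repeat twice with 400 µL of buffer. Centrifuge the combined supernatants at 10,000×g for 30 minutes at 4 °C. Purify extracellular DNA from the liquid without lysis, and bead-beat only the pellet.

Support for this remedy is limited and reports conflict, so confirm it in each matrix. Spike replicates with distinguishable gram-positive cells, gram-negative cells and free DNA. With buffers unchanged, extract the pellet, the solids and their combination. If combining lowers cell spike recovery, drop the solids or process them separately. Assay every spike in both fractions to detect crossover, and compare native 16S yields, since resident cells probably cling harder.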